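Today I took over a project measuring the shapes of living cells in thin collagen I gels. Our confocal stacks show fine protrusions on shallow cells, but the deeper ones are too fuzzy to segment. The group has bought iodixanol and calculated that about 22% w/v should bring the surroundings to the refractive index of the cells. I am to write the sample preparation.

I should set the collagen first and introduce iodixanol afterward. Combining them would save a step, but as little as 3% can stop fibrils from forming for as long as it is present. I will give the iodixanol-free mix 30–60 minutes at 37°C, check that it holds, then equilibrate it through two or three changes of isotonic iodixanol medium and image in that bath. This route still needs a pilot, so I will tilt a soaked blank after a session's duration. If iodixanol ever has to be there during setting, I will need covalent crosslinking.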